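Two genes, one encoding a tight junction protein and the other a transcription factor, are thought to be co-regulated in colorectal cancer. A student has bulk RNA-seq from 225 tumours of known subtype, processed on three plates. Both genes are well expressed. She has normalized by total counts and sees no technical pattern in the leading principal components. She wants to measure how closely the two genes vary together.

**1. Why might their ordinary correlation mislead her?**

Dividing by the total removes library size only from genes proportional to it, and many genes are not. On log scales, a slope of b becomes b−1. If both genes retain slopes of the same sign, their correlation is pushed up. Opposite signs push it down and can conceal strong co-expression. High abundance, clean principal components and even a single plate do not guarantee safety.

**2. What must she check before trusting any value?**

She should obtain log library size, L, from filtered raw counts and compute its Spearman correlation with each normalized gene. In the absence of dependence, roughly 95% fall inside ±2/√225, about ±0.13. An excess in either tail is a warning. She should then plot her genes, A and B, against L and set rAB beside (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. A large gap means that library size is shaping the answer. Negligible dependence means that ordinary scaling will do.

**3. How should she proceed if dependence appears?**

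She needs a gene-specific adjustment, such as RUV-III. Wherever a subtype has 12 or more tumours on a plate, she makes two pseudo-samples by averaging log raw counts over the three biggest libraries and over the three smallest. She can build comparable sets for unwanted batch or purity differences. She removes each set's mean, stacks the results and takes the first k right singular vectors as the rows of α.

Next she picks negative controls, beginning with housekeeping genes. If Y holds log raw counts with samples in rows, Yc its centred control columns and αc those columns of α, then W = Yc·αcᵀ(αc·αcᵀ)⁻¹. She correlates the genes in Y − Wα, raising k only until the dependence disappears, and checking that subtypes and established co-expression remain.

Regressing each gene on L is a fallback, and RUV-III has not been shown to beat it. Both can remove biology tied to library size. Finally, she should seek confirmation on another platform and assess cell composition separately.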